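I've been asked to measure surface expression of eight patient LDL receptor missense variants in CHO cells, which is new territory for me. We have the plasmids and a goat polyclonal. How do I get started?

Use flow cytometry on unpermeabilised, transiently transfected cells, ideally LDLR-deficient CHO-ldlA7. First confirm that your antibody recognises the extracellular domain, and titrate it on wild type and empty vector.

Transfect 12-well plates with about 1 µg DNA per well, including a little GFP plasmid. After 24 to 48 hours, detach with EDTA, since trypsin can cleave the receptor. Stain on ice for 30 to 45 minutes in PBS with 1% BSA, wash, then add far-red donkey anti-goat secondary. Avoid goat serum for blocking.

Report background-subtracted median fluorescence of live, single, GFP-positive cells relative to wild type across three transfections.

Blot parallel lysates, where mostly 120 kDa precursor instead of 160 kDa mature receptor suggests ER retention. Variants with normal surface levels still need a fluorescent LDL uptake assay to assess function.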